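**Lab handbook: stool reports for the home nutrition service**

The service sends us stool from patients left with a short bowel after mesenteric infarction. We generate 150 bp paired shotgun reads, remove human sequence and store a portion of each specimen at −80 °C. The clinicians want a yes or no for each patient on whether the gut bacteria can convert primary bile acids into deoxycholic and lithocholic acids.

1. Search all eight Bai proteins from Oscillospiraceae (CAG:103, UBA11811), Eubacterium sp. c-25, Dorea sp. AM58-8 and Clostridium scindens, adding decoy homologs. A narrow database misses real producers.
2. Initially require two independent fragments per gene at 80% identity across 30 residues. Expand the database before lowering cutoffs, since distant baiE relatives exist outside full operons.
3. Tabulate genes separately, and never report yes from baiA, baiB, baiCD, baiF and baiH alone. Even together, they appear in nonproducing stool, probably as homologs, so sums and majority rules overcall.
4. Report yes for baiE plus baiG or baiI, checking that those other five accompany them. Report no if all three markers are missing, because these track production more closely.
5. Flag anything else, review its alignments and follow baiE. Production is possible without baiG or baiI.
6. Qualify negatives from small libraries. At ten million pairs, a carrier at 0.1% yields only one or two baiE fragments on average.
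7. Measure bile acids in some stored portions, particularly flagged ones. These rules rest on little evidence and need local confirmation.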